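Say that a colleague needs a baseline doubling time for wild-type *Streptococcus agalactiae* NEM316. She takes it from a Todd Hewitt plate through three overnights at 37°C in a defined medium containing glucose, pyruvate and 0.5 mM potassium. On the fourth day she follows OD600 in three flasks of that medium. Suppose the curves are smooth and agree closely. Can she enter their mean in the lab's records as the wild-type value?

She should first find out what is growing in the flasks. Within three cultures, this medium enriches NEM316 for mutants of *fabT*, which encodes the repressor of fatty acid synthesis. Equivalent passages in Todd Hewitt do not show this enrichment. The mutants can appear to grow normally, so tidy curves cannot certify a wild-type population.

She should Sanger-sequence *fabT* from a pellet of each flask, since a picked colony could miss a mixture. She also needs traces from the stock and from triplicate cultures in each medium after one and three passages. Double peaks or overlapping sequence point to a mixed population.

Mutants in the stock or Todd Hewitt mean restarting from a verified colony, while clean traces throughout make her routine reasonable. If mutants are confined to defined medium, the first thing to try, although its benefit is unproven, is a later switch. She would grow cells in Todd Hewitt to OD600 0.4, wash twice in defined medium and inoculate at 0.05. She should record the doubling time from flasks whose endpoint traces match the Todd Hewitt starter.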